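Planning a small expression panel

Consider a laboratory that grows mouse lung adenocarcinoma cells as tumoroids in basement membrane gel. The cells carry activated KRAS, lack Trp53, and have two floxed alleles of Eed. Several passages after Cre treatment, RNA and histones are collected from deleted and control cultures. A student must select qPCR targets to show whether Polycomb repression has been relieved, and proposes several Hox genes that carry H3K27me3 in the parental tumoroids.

A Polycomb target can remain repressed as long as its promoter keeps H3K27me3. This matters after Ezh2 deletion in lung tumoroids, where some of the mark survives at Hox promoters, possibly through EZH1. Those Hox genes remain off even though they respond in monolayers, and lineage genes such as Foxp2 make better readouts.

Here the deleted gene is Eed. PRC2 requires EED whether its catalytic subunit is EZH1 or EZH2, so no functional complex remains to maintain the mark. The student's conventional panel is therefore a sound choice.

Confirm loss of EED protein and H3K27me3 by immunoblot, using total H3 as the histone loading control. Assay Hox genes from more than one cluster, include reactions without reverse transcriptase, and normalize to stable reference genes. Compare deleted and control tumoroids at the same passage. If a transcript is undetectable in controls, report that it has switched on without assigning a fold change. Read induction as relief of repression, while allowing that individual genes may lack the activators needed for transcription.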